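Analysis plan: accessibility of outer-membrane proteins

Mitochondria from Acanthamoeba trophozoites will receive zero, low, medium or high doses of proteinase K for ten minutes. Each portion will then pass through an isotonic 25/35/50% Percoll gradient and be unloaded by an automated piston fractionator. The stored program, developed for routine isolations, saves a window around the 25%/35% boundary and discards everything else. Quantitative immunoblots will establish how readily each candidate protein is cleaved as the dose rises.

The fractionator will be reprogrammed to save the entire gradient. Digestion can relocate intact mitochondria to the 35%/50% boundary, so a fixed window would make departing organelles look like cleaved protein. The suspected cause, which has not been tested directly, is loss of light membranes that cling to mitochondria and buoy them up.

All reactions will be chilled, brought to 0.5 mM PMSF and washed before centrifugation in a swinging-bucket rotor (about 42,000 g, 60 minutes, 4 °C). A matrix marker will locate the mitochondria independently in every tube. We anticipate the upper boundary at zero dose and the lower one after sufficient digestion, but will assume no position for intermediate doses.

For each dose, we will sum the candidate signal over all mitochondrial fractions and divide it by the summed matrix signal. The proportion uncleaved is this ratio divided by the corresponding zero-dose ratio.

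Doses that degrade an intermembrane-space marker will be excluded for loss of integrity. Deeper banding alone will never be grounds for exclusion.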